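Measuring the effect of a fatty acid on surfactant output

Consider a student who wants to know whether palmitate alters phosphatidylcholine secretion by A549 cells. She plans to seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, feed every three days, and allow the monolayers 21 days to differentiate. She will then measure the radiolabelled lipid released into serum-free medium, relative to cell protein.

She should allow one week. In such cultures, phosphatidylcholine secretion reaches its maximum around day 7 and then wanes. Slower division and stored lipid make older monolayers seem differentiated, even though many of their cells are dying.

The correct procedure is to add 0.5 µCi/mL carbon-14 acetate in serum-free medium on day 5, collect after 48 hours, and divide secreted phosphatidylcholine counts by cell protein. Because dying cells can leak membrane lipids, unlabelled sister wells are stained with annexin V and propidium iodide. Both palmitate and control dishes are harvested on day 7.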